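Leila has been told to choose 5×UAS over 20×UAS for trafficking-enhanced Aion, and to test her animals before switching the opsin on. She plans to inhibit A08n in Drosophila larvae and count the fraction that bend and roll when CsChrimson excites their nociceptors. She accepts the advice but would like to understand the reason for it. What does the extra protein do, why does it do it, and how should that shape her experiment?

**1. What goes wrong at the higher expression level?**

Larvae expressing enhanced Aion from 20×UAS in A08n show impaired nociceptive behaviour before they receive the activating light. The support for this is narrow, amounting to one behavioural readout for one pair of interneurons. If Leila counted responders only after blue light, she would credit acute silencing with a deficit that was partly there beforehand. The extra protein is also unnecessary, since 5×UAS is enough for blue light to inhibit the behaviour.

**2. Why does it happen?**

The cause is unknown. The channel might conduct a little in darkness, the abundant fusion protein might stress the neurons, or stray light might open some channels unintentionally. A reduced response alone cannot distinguish among these. Better blackout would address only the third, whereas making less protein should help with all three. Leila therefore does not need to settle the mechanism to choose her vector.

**3. What exactly should she do?**

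She should insert Aion-ts-mScarlet-ER at attP2 with the 5×UAS vector pUAST-AttB. Her larvae should develop in darkness at 25 °C, with 5 mM all-trans-retinal in their yeast paste, and be handled under dim red light. Her controls should be reared identically and differ only in having no Aion transgene.

Her first measurement is the response of both groups to nociceptor stimulation, before Aion is activated. If the Aion group already responds less, she should try reducing expression before anything else. Next she activates Aion, starting with 460 nm light at 0.08 mW/cm² for 30 s, and repeats the stimulus. Finally, she resets it with 595 nm light at 7 mW/cm² and stimulates once more. She leaves 30 s of darkness between steps and scores without knowing the genotypes.

Leila should build the 5×UAS line and report the drop from its recorded baseline as the effect of silencing.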